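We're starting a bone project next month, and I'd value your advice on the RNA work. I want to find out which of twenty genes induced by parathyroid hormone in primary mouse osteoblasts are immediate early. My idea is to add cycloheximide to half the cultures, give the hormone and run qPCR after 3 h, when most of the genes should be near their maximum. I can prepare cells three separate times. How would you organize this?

An RNA level measured late does not tell you whether its initial rise was inhibited. In neonatal rat cardiomyocytes given endothelin-1, cycloheximide cuts some inductions by 20–80% at 1 h, with no clear difference left at 2 h. It is unsettled whether osteoblasts do the same, so treat an unaffected 3 h value as inconclusive by itself. The main change I would make is to add a harvest at first rise.

1. Run a hormone-only time course, for example at 30 minutes and 1, 2 and 3 h. Note when each gene is first clearly induced.
2. Schedule a harvest at that time and another later. If your genes start at 1 h, use 1 and 3 h. Give faster or slower genes a pair of times that fits them.
3. At every harvest, include untreated, hormone-only, cycloheximide-only and combined cultures. The drug changes RNA levels on its own, so it needs its own wells. Two times across your three preparations come to 24 samples.
4. Start with 20 μM cycloheximide, added 10 minutes before hormone. These are cardiomyocyte conditions, so they are a first choice to try in your cells.
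5. Convert the qPCR results to normalized linear amounts. Class as immediate early any gene that the drug alone induces over twice as strongly as the hormone does, because it rises without new protein.
6. For the remainder, calculate percent inhibition at each time as 100 × [1 − (combined − untreated)/(hormone-only − untreated)].

Use the following working cutoffs to fill in your table. Over 80% inhibition with no drug-only effect indicates second phase. Between 20% and 80% indicates probable second phase, even when the gene looks fully induced at 3 h. Expect a well-supported immediate early gene to stay under 20% at both first rise and the later harvest, and give that label to the genes in step 6 that do.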